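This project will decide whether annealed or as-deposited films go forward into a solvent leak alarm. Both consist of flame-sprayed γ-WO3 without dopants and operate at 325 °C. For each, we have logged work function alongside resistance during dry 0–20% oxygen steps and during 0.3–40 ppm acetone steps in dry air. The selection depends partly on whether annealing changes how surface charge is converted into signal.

Oxygen steps will not automatically serve as band-bending calibrations, since this oxide can give a non-monotonic resistance–work function relation, possibly through molecular oxygen adsorption. Evidence is limited, so each film will be tested. Unless R and φ both increase reversibly with oxygen, with ln R linear in φ, that series will be reported unfitted. Forced lines could manufacture an annealing effect.

Each constant-oxygen acetone series will be fitted separately to ln(R/R_air) = Δφ/(mkT). Where linear, these fits will provide the primary comparison, recognizing that m may include proportional dipole contributions.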